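At five micromolar, a cell-permeable form of the plant hormone abscisic acid still weakly triggers a receptor that was redesigned to answer to a different chemical. The rebuilt pocket probably retains some of its old affinity, so two supposedly independent switches interfere at high doses.

Likewise, the antibacterial protein colicin N needs a surface sugar to drain potassium from E. coli. Deleting an enzyme that supplies the sugar barely reduces the leak, possibly because enough sugar remains. Deleting the enzyme that attaches it stops the leak.

In both cases a reduction passes for an elimination until a demanding test exposes what is left.

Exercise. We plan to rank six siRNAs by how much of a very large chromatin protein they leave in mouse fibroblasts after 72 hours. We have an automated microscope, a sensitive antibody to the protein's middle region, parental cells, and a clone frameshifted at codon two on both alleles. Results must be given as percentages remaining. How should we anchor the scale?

Solution. The clone corresponds to the redesigned receptor and the supply mutant, because it is impaired without being demonstrably empty. The antibody provides the demanding test. If the clone keeps 10% and is defined as zero, an siRNA leaving 19% will appear to leave 10%. The order survives, but the percentages flatter every reagent. Diluting the antibody, by analogy with lowering the hormone dose, would merely hide the problem. The bacterial remedy of a better negative control is the one to borrow.

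A frameshift beside the start codon can leave up to roughly a tenth of normal protein, probably translated from a later ATG, though the evidence covers only one protein. Many intervening out-of-frame ATGs are no guarantee against this, nor is finding no peptides by discovery mass spectrometry. Consider the clone's staining potentially real until compared with an independent deletion verified to lack the transcript. Stain everything together and calculate each fraction as (sample − deletion)/(parental − deletion), using unsaturated mean intensities.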